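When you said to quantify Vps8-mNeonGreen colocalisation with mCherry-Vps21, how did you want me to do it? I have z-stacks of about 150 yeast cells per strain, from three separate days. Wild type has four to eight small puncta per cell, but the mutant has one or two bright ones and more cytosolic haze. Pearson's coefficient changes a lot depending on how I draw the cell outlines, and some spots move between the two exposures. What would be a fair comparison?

I'd score individual puncta, asking what fraction of Vps21 spots contain Vps8 and vice versa. Pearson's coefficient is affected by haze and outlines, so it would be misleading between these strains.

- Outline cells from brightfield if available, and detect spots in 3D in each channel, for example with TrackMate's LoG detector in Fiji. Subtract local background and use identical settings for both strains, checking a few blinded images.
- Correct channel offset with multicolour beads, then count centres within about 300 nm laterally and one slice axially as matches. Check that the conclusion holds at 200 and 400 nm.
- Estimate chance overlap by randomising spot positions within each cell, since spot number and size differ.
- Report puncta per cell and the fraction of cellular Vps8 signal in Vps21 puncta, using raw, background-corrected intensities. This captures the haze, as the mutant could show perfect overlap while recruiting less Vps8.

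Plot all cells, but compare the daily means, paired by day, with n = 3.

Movement will lower the overlap, probably more for the small wild-type spots. Next time, acquire both colours at each plane before moving in z, or simultaneously if you can. If spots still move too far, try 10 to 15 minutes in 4% formaldehyde and check that the puncta survive.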